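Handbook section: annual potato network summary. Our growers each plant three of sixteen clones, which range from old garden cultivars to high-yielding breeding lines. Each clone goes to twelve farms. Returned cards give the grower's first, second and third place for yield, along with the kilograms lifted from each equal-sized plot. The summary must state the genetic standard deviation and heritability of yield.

1. Use the recorded kilograms as the response. They show directly how far apart the clones are. Downward bias is a concern when only rankings exist, replication is limited and genetic standard deviation is around twice the residual or more. Consistent winners and losers then get huge variances and almost no weight in a two-stage analysis. A weighed clone loses no precision by winning everywhere, so that concern does not apply here.

2. Fit the usual mixed model by REML, with farm as a block effect and clone as a random effect. The farm term accounts for differences in soil and management.

3. Inspect the residuals and query implausible entries, because recording mistakes distort variances. Retain valid high and low yields, which belong to the spread being estimated.

4. Report the square root of the clone variance with a confidence interval, since sixteen clones give limited precision.

5. Report Cullis heritability, 1 − v/(2 × clone variance), where v is the mean prediction error variance of differences between clones. This form accommodates farms growing different subsets.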